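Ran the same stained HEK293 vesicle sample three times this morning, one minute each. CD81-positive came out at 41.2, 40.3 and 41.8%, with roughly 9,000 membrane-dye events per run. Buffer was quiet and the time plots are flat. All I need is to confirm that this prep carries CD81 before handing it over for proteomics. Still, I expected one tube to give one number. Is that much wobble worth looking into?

No, that is normal counting variation, and your prep is clearly CD81-positive. Each run samples a different 9,000 or so vesicles from the tube. At 41% positive, chance alone gives a standard deviation of about 0.5 percentage points, so you would expect most runs to land within about one point of the mean. All three of yours do, and the quiet buffer and flat time plots give no reason to suspect the instrument.

Record it as about 41% of membrane-dye-positive events (mean 41.1%, SD 0.8, three acquisitions of one stained sample). That figure counts only vesicles with enough CD81 to detect, so the remainder aren't necessarily negative.

The one thing repeat runs can't show is staining specificity. If you've already seen that antibody plus dye without vesicles gives few positives, you're done. If not, that tube takes a minute to read once stained.

Send the proteomics team unstained material, since antibody and any carrier BSA would show up in their spectra.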